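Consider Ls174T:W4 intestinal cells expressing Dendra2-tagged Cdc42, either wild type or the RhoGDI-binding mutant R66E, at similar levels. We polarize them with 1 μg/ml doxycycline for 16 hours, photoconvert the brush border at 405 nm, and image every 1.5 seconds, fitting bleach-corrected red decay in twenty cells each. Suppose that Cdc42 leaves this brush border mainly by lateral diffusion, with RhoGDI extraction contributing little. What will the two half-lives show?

I start with the red molecules created by the 405 nm pulse. Most should be on brush border membrane, but some will be in the cytosol beneath it. Wild type has a soluble RhoGDI-bound pool that R66E largely lacks, so it could show an extra early drop. That pool should disperse within roughly a frame or two, however, and would distort the fit only if the converted region included substantial cytoplasm. R66E may leave more signal on internal membranes, but a tight region limits that too.

From the membrane, a red molecule can diffuse sideways, be extracted, be internalized or bleach. Bleaching is corrected, and degradation is too slow to matter over this recording. R66E keeps its prenyl anchor and polybasic region, so I expect essentially normal lateral mobility. It may reach the brush border less efficiently, but that changes starting brightness, and newly arriving protein is green.

The loss rate is then approximately the sum of the exit rates, and the mutation removes only a minor one. If extraction supplied, say, a tenth of the total, removing it would lengthen the half-life by only about 11%, probably within the scatter between cells.

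I therefore expect similar half-lives for wild type and R66E, given comparably sized brush borders, with the mutant at most slightly slower.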